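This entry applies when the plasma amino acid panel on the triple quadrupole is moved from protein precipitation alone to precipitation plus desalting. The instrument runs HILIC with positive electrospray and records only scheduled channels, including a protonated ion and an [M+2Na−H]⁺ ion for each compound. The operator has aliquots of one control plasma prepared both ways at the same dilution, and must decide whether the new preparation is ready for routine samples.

1. Add a channel for m/z 226.95 across the whole run. This sodium formate cluster shows the position and removal of sodium, which scheduled analyte channels cannot establish.
2. Record predictions before reviewing areas. Polar amino acids eluting after sodium may give larger adduct peaks, while only the earliest, least polar ones should give smaller peaks. The supporting evidence is limited, so verify this locally.
3. Never fail the cleanup because an adduct grew. Area scales roughly with recovery × ionization efficiency × adduct fraction, and relief from suppression probably outweighs the smaller fraction, even after more than 90% removal.
4. Compare each channel's absolute area between preparations, because internal standard ratios can conceal changes in suppression.
5. Infuse labelled analytes after the column and plot 100 × (extract signal / solvent blank signal) − 100. A less negative trace after desalting supports restored ionization.
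6. Run eight spiked levels and require five or more within ±15% of nominal, since adduct responses can saturate.
7. Check arginine recovery, because the exchanger can partly retain it.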